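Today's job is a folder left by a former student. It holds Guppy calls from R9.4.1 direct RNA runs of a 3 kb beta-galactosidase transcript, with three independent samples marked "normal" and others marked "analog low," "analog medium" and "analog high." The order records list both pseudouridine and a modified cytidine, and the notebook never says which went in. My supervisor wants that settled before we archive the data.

Either analog could push total mismatches up mainly at U, the base this setup already miscalls most, so totals cannot decide it.

I need every position's mismatch fraction, ignoring indels, in "analog high," minus its own average across the normal samples. After dropping poorly covered sites, I'll count bases among the 150 largest and 150 smallest differences. An excess of C among the largest, relative to the smallest and the transcript, suggests cytidine; an excess of U suggests pseudouridine. This is lightly tested, so I'll verify that normal-versus-normal rankings show neither.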